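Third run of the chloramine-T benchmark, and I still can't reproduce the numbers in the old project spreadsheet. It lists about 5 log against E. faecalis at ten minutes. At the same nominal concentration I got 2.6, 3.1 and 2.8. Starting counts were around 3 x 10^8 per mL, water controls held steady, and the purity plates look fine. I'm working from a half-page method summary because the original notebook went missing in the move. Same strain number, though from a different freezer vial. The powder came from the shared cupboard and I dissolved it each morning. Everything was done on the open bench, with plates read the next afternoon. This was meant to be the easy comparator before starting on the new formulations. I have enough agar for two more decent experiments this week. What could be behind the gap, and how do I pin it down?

My best bet is a method difference, with inadequate neutralisation in the old work first on the list. Without thiosulfate, chloramine-T keeps killing after sampling, so your consistent 2.6 to 3.1 could be right.

Next comes chlorine demand from broth or albumin, which washed cells and a defined soil level will control. Then consider weak solution, since shared powder can deteriorate and the old concentration might have meant available chlorine, which is only about a quarter of the trihydrate's weight. Higher pH or a cool bench also slows killing.

Before using any agar, check your solution's available chlorine by iodometric titration or a DPD kit after dilution, and measure its pH. Check the spreadsheet formulas for a dilution error too.

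For the first experiment, run your current method at 20 °C alongside three single changes: fresh powder, washed cells, and plain diluent replacing neutraliser. If you aren't neutralising already, make that arm 5 g/L sodium thiosulfate. Confirm that neutralised product recovers at least half of a small inoculum. Whichever change shifts the result by about two logs is your lead. Plating 10 µL drops will stretch your agar, but spread the lowest dilution on full plates.

Use the second experiment to confirm it or, if nothing moved, to try another vial and four times the concentration. If the gap remains unexplained, adopt your own validated figure as the benchmark and start the formulations.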